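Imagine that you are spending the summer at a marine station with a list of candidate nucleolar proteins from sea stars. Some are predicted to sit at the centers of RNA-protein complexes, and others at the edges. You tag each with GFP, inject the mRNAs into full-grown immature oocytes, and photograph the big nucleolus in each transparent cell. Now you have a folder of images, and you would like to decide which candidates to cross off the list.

Before you cross off anything, ask when that nucleolus was built. It was there before you picked up the needle. Your protein is a latecomer to a theater, and if nobody leaves a seat, it stays in the aisle. You could end up rejecting the most permanent residents.

Frogs show us the danger. Tagged Gar1 and Nhp2 collect in oocyte nucleoli, yet their partners dyskerin and Nop10 do not detectably do so. Express dyskerin in embryos, where new complexes are being made, and it collects there.

So take your likely core subunits, along with any intact, nuclear fusion that failed, and inject the same mRNAs into fertilized eggs. Include fibrillarin as a positive control, keep the dose just clearly visible, and wait until nucleoli have formed. Subtract background and divide nucleolar brightness by nucleoplasmic brightness. Around one means no enrichment. If embryos give clearly more, keep the candidate. Injecting extra mRNA into oocytes probably just crowds the aisle.

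The frog evidence is slim, and the occupied seats are a hypothesis. Your side-by-side pilot will tell you whether sea stars behave similarly.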